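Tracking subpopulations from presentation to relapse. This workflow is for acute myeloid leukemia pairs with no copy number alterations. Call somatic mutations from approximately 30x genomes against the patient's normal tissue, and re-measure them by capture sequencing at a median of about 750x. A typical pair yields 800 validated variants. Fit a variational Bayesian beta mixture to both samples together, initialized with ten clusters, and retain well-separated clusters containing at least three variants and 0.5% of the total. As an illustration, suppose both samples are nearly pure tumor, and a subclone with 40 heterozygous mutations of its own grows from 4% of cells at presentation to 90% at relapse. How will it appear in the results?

I'll start by converting cell fractions to allele frequencies. With nearly pure, diploid samples, a heterozygous mutation appears at half the fraction of cells carrying it. These 40 mutations should therefore sit near 2% at presentation and 45% at relapse, while founding mutations sit near 50% in both.

My first concern is discovery. At 30x, a 2% variant contributes only about 0.6 reads, so the presentation genome will miss nearly all of them. At relapse, though, each contributes about 13 or 14 reads and should be called readily. Since the pair's variants are re-measured in both samples, capture at 750x then supplies about 15 supporting reads at presentation. That is well above the one or so expected from ordinary sequencing error, so the early subclone should be measurable.

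Next I wonder whether the model could merge it with something else. At relapse, 45% and 50% are close, given a sampling standard deviation of about 1.8 percentage points per variant. The joint fit also sees presentation, however, where 2% and 50% are unmistakably different. Any mutations acquired later and shared by most relapse cells would be nearer neighbours, but their presentation counts would be around zero, against roughly 15 plus or minus 4. A few poorly covered sites might be misassigned, but I would not expect the group to disappear. Forty variants also make up 5% of the 800, comfortably exceeding both the three-variant minimum and the 0.5% threshold of four variants.

I expect a distinct, retained cluster of about 40 variants centred near 2% allele frequency at presentation and 45% at relapse, separate from the founding cluster near 50% and 50%. It will correctly read as a minor subclone, already present in about 4% of cells, that expanded to about 90% at relapse.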